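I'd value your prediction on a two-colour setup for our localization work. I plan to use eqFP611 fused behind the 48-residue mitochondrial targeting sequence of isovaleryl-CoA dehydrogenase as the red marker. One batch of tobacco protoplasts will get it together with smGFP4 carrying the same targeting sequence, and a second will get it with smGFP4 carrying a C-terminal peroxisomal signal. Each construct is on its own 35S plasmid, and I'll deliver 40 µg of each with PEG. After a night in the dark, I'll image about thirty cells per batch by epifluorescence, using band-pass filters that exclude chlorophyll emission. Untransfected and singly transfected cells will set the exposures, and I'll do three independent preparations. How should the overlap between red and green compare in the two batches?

I'd expect nearly complete overlap in the first batch and separate red and green spots in the second.

With the same presequence, both proteins should enter the matrix of the same mitochondria, so cells expressing both will show many small dots and short rods in both colours. The red-to-green balance will vary because cells take up different amounts of each plasmid, and a few may show only one colour. In the second batch, red should stay mitochondrial while green marks the generally fewer, rounder peroxisomes.

I do wonder whether one protein could carry the other along, since peroxisomes import folded complexes and eqFP611 forms tetramers. For that to matter, though, the red protein would have to bind GFP stably in the cytosol. eqFP611 comes from a sea anemone and assembles with itself, while GFP is a distantly related jellyfish protein with only a weak tendency to pair with its own kind. There's no reason to expect matching interfaces. Mitochondrial import also threads proteins through unfolded, so a passenger couldn't follow in that direction, and once the red protein is in the matrix it is out of reach of peroxisomal GFP. Piggybacking shouldn't affect either pattern.

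Your filters deal with chlorophyll, and the singly transfected cells will show that each colour stays in its own channel at the chosen exposures. Peroxisomes often lie beside mitochondria, and epifluorescence collects light from above and below the focal plane, so an occasional yellow edge in the second batch is normal. Take the two channels in quick succession, since the organelles move, and score cells that express both.

Across the three preparations, you should get a high red-green correlation with mitochondrial GFP and a much lower one with peroxisomal GFP, and thirty cells per batch should make that difference obvious.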